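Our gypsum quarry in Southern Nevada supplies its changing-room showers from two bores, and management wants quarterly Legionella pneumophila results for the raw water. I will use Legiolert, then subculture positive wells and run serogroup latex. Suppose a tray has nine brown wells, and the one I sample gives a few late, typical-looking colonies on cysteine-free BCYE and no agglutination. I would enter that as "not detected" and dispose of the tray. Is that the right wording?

Enter it as "presumptive L. pneumophila" and keep the tray. In your region's groundwater, some Legiolert wells that contain the species give exactly that weak growth and blank latex result. Of all samples there that grow without cysteine, expect roughly two thirds to confirm.

What decides the matter is a species test on the liquid in the well. A mip qPCR needs neither cysteine dependence nor a latex antigen, and largely recovers these positives. Do not substitute one of those late colonies. They could be a lookalike sharing the well with the real organism.

Withdraw 1 mL from a large positive well and pellet it for 2 minutes at 13,000 × g. Take the pellet up in 200 µL molecular-grade water and hold it at 95°C for 10 minutes. Combine 1 µL with 5 µL SsoAdvanced Probes Supermix, 0.4 µL of each species-specific mip primer and 0.25 µL of 20 µM probe, making up to 10 µL with water.

Amplification is the likelier outcome, and means you tell management "detected." Without it, move on to the other brown wells before rejecting the tray.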